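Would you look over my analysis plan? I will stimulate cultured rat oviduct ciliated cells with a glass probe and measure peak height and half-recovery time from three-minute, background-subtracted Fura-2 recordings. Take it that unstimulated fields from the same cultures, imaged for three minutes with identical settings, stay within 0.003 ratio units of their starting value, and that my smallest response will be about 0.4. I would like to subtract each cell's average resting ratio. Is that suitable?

Your unstimulated fields move by no more than 0.003 over a complete recording, which is under one percent of your smallest response. That settles it in favour of your plan.

A constant baseline causes trouble when the 340 and 380 nm signals decline at different rates and shift the ratio by a meaningful amount, as can happen in these cells. Peak heights and recovery times then contain some of that shift. Your figure covers the same cultures, illumination and duration as the experiment, so whatever produces that tiny movement, it is too small to matter. Extrapolating a curve from a short baseline would only bring in fitting uncertainty.

Subtract the background from each channel and form the ratio as you intend. Average each cell's frames before the probe makes contact, and subtract that value from its trace. Take the maximum as the peak height, and measure the time from that maximum until the trace falls to half of it. Go ahead with the constant baseline for both measurements.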